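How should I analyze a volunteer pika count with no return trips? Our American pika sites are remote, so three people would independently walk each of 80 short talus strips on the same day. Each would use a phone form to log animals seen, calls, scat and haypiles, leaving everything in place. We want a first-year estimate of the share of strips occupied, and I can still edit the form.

Most people would reduce each volunteer's walk to "pika" or "nothing" and use the three walks as repeat surveys in a standard occupancy model. That handles overlooked sign, but it makes any positive report proof of occupancy. With pika sign, letting each type have its own true and false detection probabilities takes about a quarter off estimated initial occupancy. Your strips rely on the same evidence, so prepare for both analyses now.

1. Make the form ask about each sign separately. Export a 0 or 1 per sign, strip and volunteer, and drop old sign. This also avoids the poor fit you get from pellet and haypile tallies.

2. Add questions that grade each find. Ask whether fresh scat is bound with mucus and whether a fresh haypile accompanies it. You can assume that either makes the scat unambiguous, as a sighting is. Put other fresh scat, calls and fresh haypiles in ambiguous columns. A call, for instance, might have come from beyond the strip.

3. Fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s), treating each walk as a survey. The strip's occupancy is z, while p_s and f_s are the probabilities of logging sign s on occupied and empty strips. Pin f_s to zero in the unambiguous columns so that the rest can be estimated. Expect fresh scat to be found much more often than calls or fresh haypiles.

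4. Run the same sign-specific model with false detections switched off in all columns.

5. Rerun with tougher grading, perhaps demoting scat that qualified only through a nearby haypile, and with alternative priors. Note how far occupancy shifts.

6. Write up the results without calling the lower number a correction. Strips that pikas seldom use could produce real traces that the model writes off as mistakes, and it isn't known which estimate is nearer the truth. Put both in your first-year report, each labeled with whether it allows false positives.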